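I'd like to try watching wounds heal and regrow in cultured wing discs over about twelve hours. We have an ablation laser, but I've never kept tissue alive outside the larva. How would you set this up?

Twelve hours is realistic for wound closure and some nearby divisions, but full regrowth takes days. I'd first get unwounded discs dividing for that long.

1. Use feeding mid third instars carrying E-cadherin-GFP, ideally with tagged myosin to show the purse string.
2. Make fresh Grace's medium (pH 6.7) with 5% FBS, 1% penicillin/streptomycin and 20 nM 20-hydroxyecdysone.
3. Rinse larvae in 70% ethanol, then sterile water. Dissect in medium, handling discs by the stalk and discarding nicked ones.
4. On an inverted microscope, lay discs apical side down in a glass-bottom dish, under a porous filter on a double-sided tape spacer. Add 2 ml of medium and let them settle for 30 minutes at 25°C.
5. Calibrate the laser on spare discs, using the lowest power that cuts without a lasting bubble. Start with 5 to 10 pouch cells. Recoil confirms a cut rather than bleaching.
6. Take low-power stacks at 40x with 1 µm steps, every 2 minutes for the first hour and every 10 minutes thereafter.

Keep unwounded discs in the same dish, so you can tell failed healing from failing culture. If you move to early third instars, try dishes with and without 8.3 ng/ml adenosine deaminase, which may keep young discs growing longer by clearing inhibitory adenosine. To see regrowth proper, ablate genetically in the larva with rn-GAL4, GAL80ts and UAS-eiger, then image discs explanted on successive days of recovery.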